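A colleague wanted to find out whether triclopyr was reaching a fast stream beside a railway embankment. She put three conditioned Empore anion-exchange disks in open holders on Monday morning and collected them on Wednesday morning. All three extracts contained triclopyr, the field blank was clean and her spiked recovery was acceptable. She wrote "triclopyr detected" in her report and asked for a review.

The report can go out as written. Bare disks become a concern when they spend around a week or more in fast river water, because they can weaken until they are difficult to process. Hers were out for two days, comfortably within the one to four days suited to presence-or-absence screening. A protective membrane would have slowed uptake, and there is no reason to repeat the work with one. She claims only that the herbicide was present, which her replicates, blank and recovery check support.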